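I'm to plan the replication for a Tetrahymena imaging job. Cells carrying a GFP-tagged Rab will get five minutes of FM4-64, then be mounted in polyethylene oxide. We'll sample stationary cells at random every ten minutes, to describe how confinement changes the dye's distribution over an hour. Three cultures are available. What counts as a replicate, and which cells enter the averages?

Prolonged restraint gives me pause, because cells answer handling with changes that can be mistaken for their resting state. Mounted Tetrahymena increasingly show apparent multivesicular phagosomes full of FM4-64, possibly through stress. For a study of normal endosomes, I would keep only cells with few or none.

But the mistake requires a claim about undisturbed cells, and we are asking what confinement does. Those bodies belong in the answer. Rejecting their owners would erase part of the effect we want.

I'll keep the random sampling and include every sampled cell. I'll mount each culture separately, average within each culture at each time, and treat the three cultures as the replicates.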